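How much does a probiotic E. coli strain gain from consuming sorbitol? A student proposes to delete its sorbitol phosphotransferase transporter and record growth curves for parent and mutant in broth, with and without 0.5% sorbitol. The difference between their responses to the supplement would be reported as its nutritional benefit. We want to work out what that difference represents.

Let A be the area under a strain's curve without sorbitol. In a simple model, sorbitol adds a feeding gain F and subtracts an inhibition cost I. The ratio of areas with and without it is then

R = (A + F − I)/A.

For an uninhibited parent and equal baselines,

R(parent) − R(mutant) = [F(parent) − F(mutant) + I(mutant)]/A.

Residual feeding thus shrinks the estimate, and inhibition inflates it. Both occur in E. coli PBIO729 at 1% sorbose. Its sorAM transporter mutant keeps feeding, presumably through other phosphotransferase systems, while its sorE reductase mutant stops feeding but is inhibited.

For sorbitol, those terms have to be checked. A mutant R clearly above one indicates feeding, and clearly below one shows inhibition. As the terms could cancel, also grow both strains for about 72 hours in minimal medium with 0.5% sorbitol, glucose or no carbon.

If feeding persists, try deleting sorbitol-6-phosphate dehydrogenase in frame, retest and complement. Inhibition that a lower dose fails to remove must be reported jointly with lost nutrition. The student should keep the transporter mutant only if both tests show no feeding.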